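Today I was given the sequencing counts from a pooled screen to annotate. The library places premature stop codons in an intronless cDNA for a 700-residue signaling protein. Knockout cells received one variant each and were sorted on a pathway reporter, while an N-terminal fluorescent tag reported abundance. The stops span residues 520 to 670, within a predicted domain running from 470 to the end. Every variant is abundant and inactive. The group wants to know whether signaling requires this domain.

The number of variants makes this look convincing, but a stop codon scan is a set of nested truncations. Even the earliest stop leaves about 50 residues of the domain attached. If an unfinished fold interferes with the upstream protein, every variant could suffer alike, and deeper sequencing would not reveal it. Fluorescence tells me little about folding outside the tag.

The informative variants are missing. An earlier stop that removes the entire domain might signal again. I will request stops at roughly 460, 465 and 470, plus the domain on its own. I will run them individually by flow cytometry beside wild type and a null, because our sorting gate could have lumped weak activity with none. Then I will plot background-subtracted signal, as a percentage of wild type, against stop position and confirm any rebound in fresh transductions.

A rebound would show that this reporter response can occur without the domain. Continued failure with an abundant, folded remainder would favor a requirement. Meanwhile, I am annotating the requirement as undetermined.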